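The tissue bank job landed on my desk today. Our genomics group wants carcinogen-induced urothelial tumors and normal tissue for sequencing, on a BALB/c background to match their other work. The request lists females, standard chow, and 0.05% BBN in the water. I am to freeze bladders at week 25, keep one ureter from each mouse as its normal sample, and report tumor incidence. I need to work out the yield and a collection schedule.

Where BBN produces cancer depends on strain and sex together. In BALB/c females on this regimen, almost nine tenths of evaluable animals have carcinoma of the renal pelvis or ureter by 17–20 weeks, and under a fifth have it in the bladder. As written, this request would yield few tumors and might bank cancer as normal tissue.

1. I will ask which site they need. Bladder tumors call for C57BL/6 males, while upper tract tumors suit the mice requested.

2. I will settle on one chow and log it. A purified, alanine-free diet can suppress upper tract cancer while bladder cancer still develops, although nobody has established which dietary difference matters.

3. I will harvest near week 17 and allow for about a third being lost early. Invasion can begin by two months, so records of weight, hunching, bloody urine, and drinking start in the first month.

4. I will remove both kidneys, both ureters end to end, and the bladder from all mice, even those found dead. Pelves and ureters get sectioned whatever their appearance, since tumors often affect just one side.

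5. Normal urothelium will come from untreated mice. The side opposite a tumor also carries mutations and DNA damage.

6. When a mouse declines, my working diagnosis will be invasive upper tract carcinoma. I will confirm invasion on slides and normal water consumption, and otherwise look for another explanation.

7. I will tabulate each site separately. Upper tract cases equal left-positive plus right-positive minus bilateral mice, and incidence is cases divided by mice examined. With C cases, E examined, and U unexamined deaths, the bounds run from C/(E + U) to (C + U)/(E + U).

These expectations come from little data, and the cause of early deaths is inferred. Before promising a yield, I will pilot our own mice and chow at this dose.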